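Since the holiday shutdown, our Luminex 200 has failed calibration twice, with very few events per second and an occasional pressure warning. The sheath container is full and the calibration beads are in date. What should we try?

The likeliest cause is a sample probe partly blocked by salt that dried during the shutdown, followed by air in the lines or a pressure leak. Work through these in order:

- Remove the probe, sonicate the narrow end for two to five minutes, and flush distilled water through it with a syringe. It should give a straight stream. Refit it and reset the probe height for your calibration plate.
- Tighten the sheath cap, reseat the tubing connectors and look for kinks, drips or salt crusts. Make sure the waste container is empty and vented.
- Prime, backflush three times, run two alcohol flushes with 70% isopropanol to clear bubbles, then wash three times with water. If flow is still poor, sanitize with 10 to 20% household bleach and wash thoroughly.
- Let the lasers warm up for 30 minutes, bring the calibrators to room temperature, vortex well and dispense fresh, undiluted drops. Beads settle hard over a break. Calibrate, then run verification.

Compare the pressure with a run from before the holiday. High pressure suggests a blockage, while low or wandering pressure suggests a leak or air.

If it still fails, try a spare probe and replace the sheath filter if it's overdue. After that, call service with the pressure readings and calibration reports, as the syringe seal, sample valve or cuvette may need attention.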